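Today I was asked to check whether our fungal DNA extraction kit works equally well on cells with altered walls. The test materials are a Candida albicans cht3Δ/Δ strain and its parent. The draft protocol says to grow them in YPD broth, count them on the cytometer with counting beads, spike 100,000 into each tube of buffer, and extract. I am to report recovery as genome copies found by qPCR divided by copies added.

My denominator is the weak point. Without Cht3, cells grown in YPD broth stay linked, and the cytometer counts a whole chain once. If a typical event held four cells, I would add roughly four times the intended DNA and credit the kit with excellent recovery.

Since that linkage depends on growth conditions, I will make the spikes from Winge agar (w/v: 0.3% yeast extract, 0.2% glucose, 2% agar). Both strains get a 24-hour plate at 30°C, followed by a fresh 14-hour streak at 30°C. From there they go straight into PBS for washing and counting. I am crossing the broth culture out of the protocol entirely.

There is only slim, descriptive evidence that the mutant separates on these plates, so I will tally cell bodies across a few hundred particles and calculate cells per particle. I want similar values for both strains, with little beyond singles and budded pairs. My report will specify the medium and harvest time, because wall differences present in broth could be absent from these cells.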